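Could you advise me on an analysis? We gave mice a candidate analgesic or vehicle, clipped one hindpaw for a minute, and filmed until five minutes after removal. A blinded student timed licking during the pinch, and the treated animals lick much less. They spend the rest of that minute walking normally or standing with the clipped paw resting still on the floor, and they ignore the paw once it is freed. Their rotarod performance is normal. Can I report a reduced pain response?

Yes. A fall in licking can mislead when a strongly responding mouse shakes the clipped paw instead, often going on to lick it for minutes after release. Your treated mice rest the paw or walk on it, and they leave it alone afterward, so no other pain behavior has replaced the licking. Their movement is also intact.

Go ahead with the scores you have. Compare licking seconds between groups, using one value per mouse, and report the difference with its confidence interval as a reduced response to sustained pinch.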